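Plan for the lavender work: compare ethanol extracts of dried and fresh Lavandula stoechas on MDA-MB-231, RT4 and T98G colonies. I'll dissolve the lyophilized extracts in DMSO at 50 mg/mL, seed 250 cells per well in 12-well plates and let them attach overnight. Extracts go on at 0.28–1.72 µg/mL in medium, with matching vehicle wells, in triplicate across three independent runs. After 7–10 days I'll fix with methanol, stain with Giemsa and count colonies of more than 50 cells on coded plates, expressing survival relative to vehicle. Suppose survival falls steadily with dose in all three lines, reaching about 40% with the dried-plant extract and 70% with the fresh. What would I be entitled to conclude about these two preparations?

Let's imagine the ranking turned out to be wrong and work backwards. We might first suspect DMSO, since sparse cells are vulnerable and normalising to vehicle could conceal a stressed baseline. But 1.72 µg/mL from a 50 mg/mL stock is about a 29,000-fold dilution, leaving 0.0034% DMSO. Trouble generally begins at a few tenths of a percent, roughly a hundred times higher. Both extracts also bring the same solvent at a given dose, so it cannot plausibly explain 40% against 70%.

Next we look at what was weighed, which the vehicle wells cannot check. Fresh plants contain much more water, and dosing by plant weight would build in a difference. Here we dose by lyophilized extract. To explain the gap, the fresh extract would need to be something like half residual water or more, which is unlikely in a properly dried solid. It could contain a larger share of inactive extracted material, but that would be a real difference between the preparations.

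Finally, we ask what a missing colony means. Reaching more than 50 cells takes about six doublings, so over 7–10 days a slowed clone can fall below the threshold while still alive, particularly in slower-growing RT4. That limits what we can say about mechanism, but both extracts face the same threshold within each line, so the comparison holds.

We can conclude that both preparations inhibit colony formation in a dose-dependent way in all three lines, and that the dried-plant extract is more potent per unit mass, giving about 60% inhibition against 30% at the top dose. Its IC50 lies within the tested range, while the fresh extract's exceeds 1.72 µg/mL. Claims about cell killing, selectivity for cancer cells or a general benefit of drying would need, respectively, death assays, normal cells and independent plant batches.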